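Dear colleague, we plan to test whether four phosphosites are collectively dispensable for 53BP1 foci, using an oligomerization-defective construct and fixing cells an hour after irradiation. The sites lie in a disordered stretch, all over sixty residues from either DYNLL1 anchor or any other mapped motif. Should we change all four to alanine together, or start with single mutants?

Disordered regions often carry binding sites, so a substitution can remove more than intended and exaggerate its target's role. Replacing a cysteine in the enzyme AMPK, for instance, also costs it a phosphate that supports drug binding, possibly by preventing oxidation.

In 53BP1, an alanine five residues before an anchor weakens DYNLL1 binding, probably because it falls within the roughly eight residues that the partner holds. That requires overlap with the bound segment, and your nearest site is over sixty residues away.

Change all four together and compare foci with the parent. If they form normally, those sites are dispensable for this readout.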